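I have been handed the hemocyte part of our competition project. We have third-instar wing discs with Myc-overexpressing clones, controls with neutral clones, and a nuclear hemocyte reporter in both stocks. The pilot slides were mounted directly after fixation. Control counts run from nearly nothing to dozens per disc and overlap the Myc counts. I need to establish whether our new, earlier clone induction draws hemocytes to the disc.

My instinct is to preserve every cell, since washing might strip one genotype more than the other. But any disc picks up loose hemocytes from the hemolymph, and recruited cells appear to spread and cling. Greater loss from controls is therefore what I am trying to detect. Skipping washes keeps the noise, and washing roughly would empty both groups. I need to find the range between.

1. I will keep the nuclear reporter, because antibodies add washes. If staining becomes necessary, I will tally every wash and agitated incubation and check the whole procedure against the reporter.

2. I will fix in 4% paraformaldehyde for 30 minutes at room temperature.

3. Each wash will be 10 minutes in PBS with 0.1% Tween-20 under gentle rotation. I cannot assume that soaking dislodges anything.

4. The calibration matters most. I will mount controls, the new Myc discs and an established recruiting condition after zero, one, two, three, four and five washes, and after any full staining protocol, then plot counts against wash number.

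5. I will choose a point with uniformly low controls and a positive control that still holds cells, probably three or four washes. That protocol then stays fixed for independent crosses.

6. I will read any negative result against the curve. High, scattered controls suggest underwashing. Bare discs everywhere, including the positive control, suggest overwashing.

7. I will measure nuclear area as a proxy for flattening. A population of larger nuclei on unwashed competing discs would give support that does not rely on detachment, and I can look on the pilot slides today.

8. I will report wash-resistant hemocytes per disc, with wash number, duration and agitation. This is not the total touching a disc in the larva.

Other labs have had mixed results, adhesion is only inferred, and force may matter as much as wash number. I will trust the window once I see it on our own rotator.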